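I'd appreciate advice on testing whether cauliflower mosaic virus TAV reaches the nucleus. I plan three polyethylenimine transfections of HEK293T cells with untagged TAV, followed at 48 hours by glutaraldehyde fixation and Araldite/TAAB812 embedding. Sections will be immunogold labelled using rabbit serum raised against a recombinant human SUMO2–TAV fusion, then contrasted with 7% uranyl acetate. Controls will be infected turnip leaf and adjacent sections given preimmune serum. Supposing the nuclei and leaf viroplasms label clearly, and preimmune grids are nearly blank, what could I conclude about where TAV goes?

I start with what a gold particle marks, which is any site where a rabbit antibody has bound. This rabbit was immunized with human SUMO2 as well as TAV, and HEK293T cells contain abundant SUMO2 and the nearly identical SUMO3, concentrated in the nucleus. Expressing untagged TAV does nothing to remove that second target.

Could the anti-SUMO response be too weak to matter? SUMO2 is highly conserved, so tolerance may limit it, and glutaraldehyde and epoxy will hide some epitopes. But fusion to a foreign protein supplies the T cell help that can overcome tolerance, and even a modest response could label such an abundant antigen. If TAV never entered the nucleus, I could quite plausibly see the same nuclear gold.

Would the controls expose this? Blank preimmune grids make sticky gold probe or pre-existing antibodies unlikely, but anti-SUMO2 antibodies would have appeared only after immunization. Labelled viroplasms support recognition of TAV, but say nothing about what else the serum binds in human cells. All three transfections would share the problem.

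So I could conclude that the serum detects TAV in leaf viroplasms, but not that TAV reaches HEK293T nuclei, where endogenous SUMO2/3 could account for some or all of the label. I would process empty-vector cells identically and label them with the immune serum, expecting their nuclei may well label too. I would then deplete the serum on immobilized SUMO2, or affinity-purify it against SUMO-free TAV, and check it by blotting both cell lysates. If nuclear gold persists in TAV-expressing cells, falls to background in empty-vector cells and is competed away by SUMO-free TAV, I would have good evidence that TAV reaches the nucleus in these cells.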